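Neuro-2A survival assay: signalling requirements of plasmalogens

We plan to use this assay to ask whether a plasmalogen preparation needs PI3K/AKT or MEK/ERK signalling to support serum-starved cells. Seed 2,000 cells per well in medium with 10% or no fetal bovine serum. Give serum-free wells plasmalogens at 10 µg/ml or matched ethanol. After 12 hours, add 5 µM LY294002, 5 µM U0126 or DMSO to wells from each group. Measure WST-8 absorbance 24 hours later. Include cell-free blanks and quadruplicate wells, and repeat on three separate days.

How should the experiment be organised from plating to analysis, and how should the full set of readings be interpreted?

Let's draw three rows: serum, serum-free with ethanol, and serum-free with plasmalogens. Crossing these with DMSO, LY294002 and U0126 gives nine conditions, or 36 wells plus matching blanks. We wash out serum before seeding the starved groups, match solvents, avoid edge wells and check attachment. We add inhibitors at 12 hours and read at 36, using one WST-8 incubation time within the linear range.

What makes the colour? Cellular reducing activity does, so it reflects both cell number and metabolism. Blanks containing each treatment reveal lipid turbidity or direct dye reduction. The inhibitors can also lower growth and metabolism regardless of plasmalogens. If neither pathway mediated protection, we could still see lower absorbance with both drugs, but the plasmalogen advantage over inhibitor-matched ethanol would remain. Our design contains that comparison, provided readings stay clearly above blank.

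Could either drug block the other pathway? It would need to do so substantially to misassign the effect. At 5 µM that is unlikely, since LY294002 is not an effective MEK inhibitor, nor U0126 a PI3K inhibitor. Partial inhibition of the intended target is more plausible, especially with LY294002, so phospho-AKT and phospho-ERK blots would strengthen a negative result.

For analysis, we subtract blanks, average the quadruplicates and calculate each day's plasmalogen-to-ethanol ratio under each drug, testing the interaction on log values with day as a block. We first need starvation to lower the signal and plasmalogens to raise it in DMSO. A ratio falling towards one with an inhibitor supports a requirement for that pathway, and falling with both implicates both. An unchanged ratio means no requirement was detected during hours 12–36, although earlier signalling remains untested. Serum wells show general drug effects, and a collapse to blank is uninterpretable. A live/dead count would confirm that the benefit is survival.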